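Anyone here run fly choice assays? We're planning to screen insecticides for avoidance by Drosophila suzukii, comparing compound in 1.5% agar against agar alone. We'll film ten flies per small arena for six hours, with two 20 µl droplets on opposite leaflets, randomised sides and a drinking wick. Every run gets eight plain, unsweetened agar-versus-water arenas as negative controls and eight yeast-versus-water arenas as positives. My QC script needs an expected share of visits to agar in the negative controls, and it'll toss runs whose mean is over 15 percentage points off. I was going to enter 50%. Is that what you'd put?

An expectation of 50% follows when the two options are interchangeable. Randomised sides cancel a preference for position, and the wick reduces visits driven by thirst. But are plain agar and water otherwise the same to a fly?

They may well not be. Even unsweetened agar offers a moist surface on which flies can stand, probe and, if they are mated females, lay eggs. A water droplet offers no such footing. The two also age differently: over six hours, 20 µl of water may spread, run off or evaporate, depending on humidity, while the gel shrinks in place. I would suspect a bias towards agar, though these facts cannot give its size.

What would that do to your script? If the true share were, say, 70%, most sound runs would fall outside the permitted 35 to 65% and be discarded. Those retained would be the unusual ones, possibly with unresponsive flies. Averaging eight arenas reduces noise but cannot remove a real preference, and the yeast controls show only that flies respond to a strong attractant.

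You could measure the agar-versus-water baseline over several runs, but it might move with humidity and the flies' reproductive state. Does the screen need that number at all? Your test arenas compare compound in agar with agar alone, so their natural negative control is the same arrangement without the compound. With two identical agar droplets, and one randomly designated as the test droplet before filming, the expected share is 50% by construction. This takes no additional arenas and shows how much apparent avoidance arises by chance in the format you are actually screening.

So I would not enter 50% for agar versus water. Change those eight negative controls to agar versus agar, assign the nominal test side by the same randomisation as your compounds, and enter 50% for visits to that droplet.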